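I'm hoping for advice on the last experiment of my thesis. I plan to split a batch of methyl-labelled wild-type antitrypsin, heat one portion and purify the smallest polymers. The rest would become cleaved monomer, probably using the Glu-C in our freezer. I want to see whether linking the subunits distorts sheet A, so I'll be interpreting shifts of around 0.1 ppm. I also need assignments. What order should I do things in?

Start by ordering bovine chymotrypsin, because the enzyme you use for the monomer will decide your answer. Glu-C cuts at P5–P4, and its product differs from these polymers in two groups of residues around the base of sheet A. The differences reach a few tenths of a ppm, so they would pass for the very distortion you are seeking. They arise from the cut site, probably because the inserted strand lacks four residues, though that explanation is unconfirmed. Chymotrypsin cuts at P1–P1′ and gives a spectrum barely distinguishable from the polymer's.

1. Reserve an ample share of the batch for digestion. Some will be locked up with chymotrypsin as covalent complex. I can't promise a yield, but you can recover enough for a 2D experiment.
2. Mix chymotrypsin with antitrypsin in a 1:1.5 molar proportion, for example 200 nmol with 300 nmol, and incubate at 37 °C overnight.
3. Add protease inhibitors in the morning to stop further cutting.
4. Load an anion exchange column in 20 mM Tris, pH 8.0, and elute with a gradient from 0 to 1 M NaCl. Pool the cleaved monomer, leaving behind complex and uncleaved protein.
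5. Put this monomer and your polymers into the same buffer and record both at 328 K, so that sample conditions add no shifts of their own.
6. Use your Glu-C on a separate sample labelled for assignment. That product can be assigned at 321 K, and you needn't deuterate it.
7. Move the assignments across using spectra acquired under the same conditions, working outward from peaks that agree to within 0.05 ppm in ¹H.

Expect valines 145, 173, 311 and 321 to sit differently in the assignment sample, and don't present that as distortion of the polymer. Calculate the shift map for your thesis from the chymotrypsin-cleaved monomer.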